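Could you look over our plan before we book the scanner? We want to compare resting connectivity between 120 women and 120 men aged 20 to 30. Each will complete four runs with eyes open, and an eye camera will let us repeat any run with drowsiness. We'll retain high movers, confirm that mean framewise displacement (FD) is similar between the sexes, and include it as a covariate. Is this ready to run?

People usually ask about participants falling asleep, but your camera and repeat runs address that.

The weak point is letting one summary certify that two groups experience the same disturbance. A disturbance has a shape in time as well as a size, and equalizing the size leaves the shape free to vary with group.

In your scans, steady tremor, slow rocking and rare lurches could all give the same mean FD. There is tentative evidence that the sexes differ in the frequency balance and persistence of their motion even when the means are similar. The size and direction of any connectivity bias are unknown, but you could report a difference in movement as a difference in brain organization.

Book the scanner, but amend the analysis, because similar mean FD shows only that average displacement is similar. Describe each trace by its magnitude, spikiness, spectrum and Hurst index, average these features across runs, and standardize them. Compare the sexes on the features and their principal components, including the smaller ones. Start with five components as covariates and check that their loadings agree across split halves. Before dismissing motion, run a permutation test of whether the features predict the adjusted connectivity, and add components until they no longer do.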